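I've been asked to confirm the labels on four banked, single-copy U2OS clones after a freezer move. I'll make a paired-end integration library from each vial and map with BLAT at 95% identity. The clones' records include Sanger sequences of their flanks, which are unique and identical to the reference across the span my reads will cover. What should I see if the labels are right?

I notice a fixed threshold deciding what I get to see. Those can reject real but unusual cases, as screening for extra CRY1 protein rejects engineered cells that repress its targets well despite holding less of it. In integration mapping, a 95% cutoff can delete even a dominant site, probably because all its reads share a local disagreement with the reference. I might then think a good vial was mislabelled.

But that requires reads that fall short on identity, and these four flanks match exactly. Ordinary sequencing errors will cost scattered reads without removing a site. I expect one major site per vial, at its recorded position. I'll run BLAT at the usual 95% and compare the coordinates with the labels.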